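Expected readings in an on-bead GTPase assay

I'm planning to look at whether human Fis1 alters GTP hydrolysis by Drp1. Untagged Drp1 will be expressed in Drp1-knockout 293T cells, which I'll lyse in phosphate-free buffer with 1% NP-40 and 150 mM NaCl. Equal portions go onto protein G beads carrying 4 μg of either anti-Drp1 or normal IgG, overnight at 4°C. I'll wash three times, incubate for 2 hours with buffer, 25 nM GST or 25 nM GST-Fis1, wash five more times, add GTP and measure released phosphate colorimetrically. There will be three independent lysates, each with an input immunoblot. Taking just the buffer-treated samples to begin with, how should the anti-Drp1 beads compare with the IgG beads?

The colour reports free phosphate from any source, so it helps to picture these beads with no active Drp1. You would still see phosphate contaminating the GTP, some hydrolysis in the acidic detection reagent, and activity from enzymes stuck to the beads. The IgG sample shares all of those, and eight washes in phosphate-free buffer should leave little soluble carryover. An enzyme that specifically accompanies Drp1 would escape that control, but it would have to survive the washes and rival the activity of an overexpressed, directly captured GTPase. That seems unlikely to account for the signal.

The opposite risk is having too little activity to see, since tethered Drp1 may not assemble into its most active form. As a rough estimate, 4 μg of antibody is 27 pmol and might retain 5 to 20 pmol of Drp1. At a basal turnover of around one per minute, that releases 0.3 to 1.2 nmol in an hour, or 3 to 12 μM in 100 μl, which malachite green can readily detect. Activity or recovery would have to be several times lower to lose the signal. An antibody that blocks catalysis could do that, but nothing here suggests yours does, and basal hydrolysis doesn't require full assembly.

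You should therefore see clearly more phosphate from the anti-Drp1 beads than from the IgG beads, which should sit near the GTP-only background. That assumes the usual magnesium-containing reaction buffer and an incubation of about an hour at 30 to 37°C. The exact fold difference will depend on capture and the purity of your GTP. The IgG-subtracted value is a reasonable measure of immunoprecipitated Drp1 activity and the baseline for comparing GST with GST-Fis1.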